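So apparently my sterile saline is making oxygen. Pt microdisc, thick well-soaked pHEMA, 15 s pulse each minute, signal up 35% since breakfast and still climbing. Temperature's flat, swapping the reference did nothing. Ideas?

My bet is the pulsing. Under thick pHEMA, frequent pulses can make the current grow even when oxygen has time to replenish, so limit their total number. The cause is uncertain: reactive intermediates may alter the gel, or hydroxide may swell or lift it in unbuffered saline.

Switch to PBS, pulse hourly and recalibrate for the new timing. Thick gel responds slowly, so you lose little. If you need more readings, budget roughly 0.1% gain per pulse as a first guess, so a 5% daily limit allows one every 30 minutes. Check that against hourly pulsing for a full run in air-saturated PBS, ideally with three electrodes each.

Before switching, shake some of the saline with air and measure it. Autoclaved saline can start out short of oxygen and take hours to recover. If the shaken sample matches your earlier air calibration, the electrode is fine and you only need to aerate beforehand.

If it reads high, sparge with nitrogen until steady. A raised zero suggests leakage or extra charging current from a failing seal, so dry the connections and inspect the insulation. An unchanged zero means sensitivity has risen.

In that case, rest the electrode unpolarised in PBS for an hour, then take one reading. Recovery fits reversible swelling, although it also fits platinum being activated by the pulses. A bare disc pulsed each minute separates them, because activation should make it climb too, and the cure for that is conditioning until steady before calibration.

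If the signal stays high, look for a blister under the microscope. A lifted film needs recoating, ideally after treating the surrounding glass with methacrylate silane.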